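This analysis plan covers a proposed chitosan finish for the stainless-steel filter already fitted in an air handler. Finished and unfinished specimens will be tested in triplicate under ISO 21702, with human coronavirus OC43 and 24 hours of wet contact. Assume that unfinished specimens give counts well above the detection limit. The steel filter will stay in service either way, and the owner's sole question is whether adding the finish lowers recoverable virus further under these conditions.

Bare steel filter itself lowers recoverable OC43 by about 4.5 log during a wet day. That misleads when a reduction against steel is read as a coating's entire activity, and an inert plastic reference is then needed. Here the owner asks only about improvement over the existing filter, which is exactly what the standard comparison measures.

We will subtract the finished specimens' mean log₁₀ titre per cm² from that of the unfinished specimens and report a confidence interval. We will conclude that the finish helps under wet contact only if that difference is clearly positive.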